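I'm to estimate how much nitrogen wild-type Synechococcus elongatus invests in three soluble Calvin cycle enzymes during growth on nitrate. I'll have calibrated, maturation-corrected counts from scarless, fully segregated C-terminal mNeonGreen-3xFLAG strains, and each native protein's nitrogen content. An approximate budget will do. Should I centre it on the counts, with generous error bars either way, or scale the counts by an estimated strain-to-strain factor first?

People will ask about fluorophores that haven't yet lit up, but the maturation correction covers those.

I'm more interested in the jump from the cells observed to the cells described. They differ in the very molecules I'm adding up, and fitting a reporter to a molecule can change how many the cell keeps. Even-handed error bars would be reasonable if I had no idea which way that change went.

I do have an idea. With this tag, S. elongatus proteins tend to settle at around half their normal level, including enzymes of this pathway. The fusions may be degraded faster, though that isn't established. A budget centred on the raw counts would probably miss half the nitrogen and make these enzymes look cheap. Summing three of them won't cancel errors that lean the same way.

So I'll scale first. Provided the strains have normal shape and localization, I'll divide each count by 0.5 and then multiply by nitrogen per native molecule. I'll show multipliers of 1.5 to 2.4 as a working range, noting that support is sparse and the real range could extend to no loss. If the budget later needs to be tighter, I'll measure each ratio against wild type by whole-cell mass spectrometry.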